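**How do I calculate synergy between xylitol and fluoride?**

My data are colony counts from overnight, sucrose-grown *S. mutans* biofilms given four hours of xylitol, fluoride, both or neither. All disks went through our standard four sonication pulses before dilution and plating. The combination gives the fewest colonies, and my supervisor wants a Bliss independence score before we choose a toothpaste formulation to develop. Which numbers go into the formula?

**Best answer**

Divide each treated count by the untreated count to get a surviving fraction, S. Bliss independence predicts S(both) = S(xylitol) × S(fluoride), and survival below that suggests synergy. First, however, make sure a colony represents about the same number of cells in every arm.

Xylitol can make an existing biofilm much harder to break apart within four hours, even while slowing growth. The likely cause is GbpC, a stress-induced lectin that links cells to glucan. Fluoride also triggers clumping. Since a clump of living cells gives one colony, uneven dispersal could create or conceal synergy. The size of this error is not established, and your counts cannot reveal it.

1. Grow spare disks for all four arms and sonicate them for 4, 8, 12 or 16 cycles.
2. Photograph three or more fields from each in transmitted light. Calculate the share of total cell area in objects bigger than a pair. Thick clumps contain more cells than their area suggests.
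3. Find the arm that resists longest, and adopt the shortest routine that disperses it for all four. This step matters most. Twelve cycles of 10 seconds on and 10 seconds off, at full amplitude in an ice-cold cup horn, is a starting point for a 5 mm disk in 750 µl of buffered saline. Adjust it for your equipment.
4. Confirm that clumping is equally low throughout and that the extra cycles have not cost you viable control cells.
5. Repeat the experiment and calculate Bliss from the new counts.

To learn whether a formulation increases cohesion, give separate disks the mild routine that just disperses controls and score the remaining aggregates. You can also screen new ingredients by adding high-molecular-weight dextran at 100 µg/ml to liquid cultures grown with and without them. Swirl for up to two minutes, and take faster clumping as a warning.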